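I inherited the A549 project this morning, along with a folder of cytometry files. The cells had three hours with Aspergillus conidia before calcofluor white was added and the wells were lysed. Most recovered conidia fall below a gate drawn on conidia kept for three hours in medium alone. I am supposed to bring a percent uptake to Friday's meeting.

I cannot call that dim fraction uptake. Conidia cultured with epithelial cells can stain weakly while still outside, so even a time-matched, cell-free gate could greatly inflate my answer. I need their positions. I will repeat the exposure with prelabeled conidia, fix, outline the membranes with fluorescent wheat germ agglutinin, and take confocal z-stacks through the entire cells. Only conidia fully enclosed in orthogonal views will count as internal. My figure will be 100 × internal / (internal + surface-bound), and until I have it I will report uptake as unmeasured.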